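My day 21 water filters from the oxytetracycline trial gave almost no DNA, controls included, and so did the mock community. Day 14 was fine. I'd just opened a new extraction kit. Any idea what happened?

The new kit is the likely culprit, and my first guess is that ethanol wasn't added to a wash buffer concentrate. Without it, the DNA washes off the column. The mock failing too points to extraction or measurement, since it never went through your tanks or sampling.

Check whether the bottles need ethanol or isopropanol, and whether the right amount went in. A ticked lid isn't proof, so use a fresh bottle if in doubt. Next, look for precipitate in the lysis or binding buffer, and redissolve it by warming as the manual directs. Then check for swapped bottles, an enzyme that needed reconstituting, or a changed protocol. A faulty lot is possible, but less likely.

Before extracting anything, measure a good day 14 extract alongside a day 21 one, using fresh fluorometric reagent and standards. If both read low, the assay is at fault. Otherwise, extract identical mock aliquots with the new kit as it stands, the new kit with freshly prepared buffers, and the old kit or a borrowed one, plus a blank. If fresh buffers fix it, it was preparation. If only the other kit works, ask the supplier to replace the lot. If all fail, check the bead beater and any shared alcohol.

Keep the remaining filters frozen until the mock yields normally. Hold on to any lysates, columns and flow-through too, because lost DNA can sometimes be rebound or precipitated. It's also worth trying 16S PCR or qPCR on the weak extracts, as they may still amplify. I'd only sequence them if they sit well above the blank, and only trust them if the mock profile looks right.

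If nothing is recoverable, resample now if the trial is still running and record the true day, or treat day 21 as missing. In future, freeze half of each filter and run a mock and blank through each new kit first.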